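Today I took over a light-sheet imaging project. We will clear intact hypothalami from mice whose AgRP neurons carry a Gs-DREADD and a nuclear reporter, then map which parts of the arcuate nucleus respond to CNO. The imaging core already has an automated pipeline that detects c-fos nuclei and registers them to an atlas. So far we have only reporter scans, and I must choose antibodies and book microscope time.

Above all, I must build the map on phosphorylated CREB (pCREB). Gs stimulation can phosphorylate CREB in AgRP neurons and keep mice eating more for days without a detectable c-fos response. The core's pipeline would suit Gq, which gives the opposite staining pattern. Here it could show an apparently unresponsive arcuate, and imaging every cell cannot recover a protein that was never induced.

I will first confirm that pCREB staining survives clearing and reaches the tissue's centre, using mice fasted for 20 hours. Experimental mice will stay fed and be perfused early in the light phase, two hours after 1 mg/kg intraperitoneal CNO. I also need saline controls and CNO-treated mice lacking the receptor.

The software should return the percentage of reporter nuclei containing pCREB for each brain. A pilot difference, Δ, and between-brain standard deviation, σ, will set my booking at about 16(σ/Δ)² + 1 brains per group, giving 80% power at two-sided α = 0.05. I will keep c-fos in a spare channel, since the sparse evidence leaves room for small effects.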